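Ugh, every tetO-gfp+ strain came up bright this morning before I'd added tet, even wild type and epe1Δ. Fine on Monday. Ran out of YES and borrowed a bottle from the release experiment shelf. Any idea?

My bet is that the borrowed YES already contains tetracycline or anhydrotetracycline, given the shelf it came from. That would pull TetR-Clr4 off tetO in every strain at once. Check the label and ask its owner, and keep the bottle for testing.

The possibilities, likeliest first, are these:

1. There is tet in the bottle. Wild type should be losing silencing after overnight growth, while epe1Δ usually keeps a dim subpopulation, so look at the histograms as well as the medians. Fresh YES and fresh cultures will fix it.
2. The medium or culture state has raised the background. Dark, over-autoclaved YES fluoresces, and overgrown or dying cells do too. A no-GFP strain grown in the same bottle would also look brighter. Wash into PBS and measure log-phase cells.
3. The instrument settings have changed. Compare the gain or exposure with Monday's, and run beads or cells from a tet-free plate. This is particularly worth checking if epe1Δ has shifted just as uniformly as wild type.

Today, wash and rerun this morning's cells alongside no-GFP and unsilenced controls, if you have them. If the controls read as usual and your strains have moved toward the unsilenced level, the derepression is real. Then split a silenced wild-type colony between fresh YES, borrowed YES and fresh YES with your usual tet, keep them in log phase, and read them tomorrow. If only the last two are bright, you have your answer. If all three are, go back to the freezer stocks and check that the cultures are clean.

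Don't use today's cultures as time zero, since you don't know the dose or how far release has gone. Restart from plates that never saw that bottle, or from the freezer, and confirm they are dim before adding tet. That is safer than washing out the drug, because re-establishment takes time and epe1Δ can carry its history with it.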